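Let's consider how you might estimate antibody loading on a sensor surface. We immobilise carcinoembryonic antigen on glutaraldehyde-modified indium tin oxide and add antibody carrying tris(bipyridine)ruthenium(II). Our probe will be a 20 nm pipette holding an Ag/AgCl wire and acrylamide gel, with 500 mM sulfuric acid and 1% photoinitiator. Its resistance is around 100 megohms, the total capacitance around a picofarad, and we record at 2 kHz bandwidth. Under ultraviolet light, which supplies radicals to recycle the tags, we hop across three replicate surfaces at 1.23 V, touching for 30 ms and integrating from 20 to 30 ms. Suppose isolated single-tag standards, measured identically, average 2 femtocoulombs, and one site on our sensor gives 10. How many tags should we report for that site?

Let's follow the charge. A tag gives an electron to the oxide, a radical reduces the tag, and the cycle repeats. Our 2 femtocoulomb standard therefore represents about 12,500 electrons collected in 10 ms. Everything passed before 20 ms is left behind, but we discard that interval for the standards too.

Could charging at contact add to what we keep? We multiply 100 megohms by one picofarad and get 0.1 ms, and the 2 kHz filter settles within roughly a millisecond. We start integrating 200 time constants after contact. To leave a femtocoulomb-sized tail, the decay would need to be tens of times slower, so we can dismiss it.

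Could we lose tags along the way? Acid can loosen antibody binding, and a buried tag may never exchange electrons with the oxide. However, we touch only briefly, with a gel that hinders protein escape, and the identically measured standards already reflect typical access and loss. Only a systematic difference at the sensor would bias us, and nothing given indicates one.

Finally, do the contributions add? Our site draws just 1 pA, costing about 0.1 mV across the pipette, so the driving voltage is unchanged. Neighbouring tags could compete for radicals, making us undercount crowded sites, but with a few tags and continuous illumination, proportionality is a reasonable working estimate.

We divide 10 by 2 and report about five electrochemically active tags at that site. To turn that into antibody loading, we also need the number of tags per antibody.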